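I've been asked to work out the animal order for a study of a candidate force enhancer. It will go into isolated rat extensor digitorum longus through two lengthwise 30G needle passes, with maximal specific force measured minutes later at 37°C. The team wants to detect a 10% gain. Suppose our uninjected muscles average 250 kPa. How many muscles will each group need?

I can't build this on 250 kPa. Those passes cost about 30% even without fluid, so vehicle muscles should average around 175 kPa. A 10% gain over identically injected vehicle is then 17.5 kPa instead of 25.

For 80% power at two-sided 5% significance, each group needs roughly 16 × (SD/difference)² muscles. At the same standard deviation, the smaller difference doubles the number. I'll base the order on 17.5 kPa and include time-matched untreated and needle-only groups to measure the procedure's cost.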